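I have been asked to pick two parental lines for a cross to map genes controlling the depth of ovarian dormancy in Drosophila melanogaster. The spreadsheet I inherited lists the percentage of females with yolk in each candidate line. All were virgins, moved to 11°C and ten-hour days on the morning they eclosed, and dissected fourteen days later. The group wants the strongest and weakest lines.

Simply sorting this column could make me label a strongly arresting line as weak, and we might end up mapping early yolk production. At fourteen days, about half the females can have yolk even in a strain that will be nearly free of it a week later. That yolk is probably resorbed, although dissecting different flies each time cannot prove it. A much later endpoint would mislead me too, since incidence returns to around half by six to nine weeks without warming.

I need each candidate's lowest point. I will request fresh cohorts for weeks 0, 1, 2, 3, 4, 6 and 9, with at least four separate vials of ten each time, counting anything from stage 8 onward. The three-week estimate is thinly supported, so I cannot assume our lines share it.

I will rank the minima, calculate standard errors as sqrt(p(1−p)/n) for proportion p among n females, and inspect vial differences. Late rebound gets its own column as a measure of maintenance. Then I can choose parents and a scoring date for their descendants.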